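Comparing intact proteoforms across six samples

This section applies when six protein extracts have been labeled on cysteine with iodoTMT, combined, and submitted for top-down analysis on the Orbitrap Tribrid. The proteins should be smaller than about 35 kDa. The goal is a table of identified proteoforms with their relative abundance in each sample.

Intact proteoforms release reporter ions efficiently only at energies far above those that sequence them well. A single 30/40/50% stepped HCD scan may therefore fully quantify just one in four cysteine-containing identifications.

1. Program both 25% CID and 80% HCD for every precursor, because sequence and reporters each need their own energy. The gain in quantifications justifies roughly 30% fewer identifications.
2. Estimate output as identifications × cysteine-containing fraction × 0.6, because even paired scans leave many tagged proteoforms incomplete.
3. Set isolation to 2 m/z, which balances signal against interference.
4. Step the FAIMS voltages, since this adds substantial depth and reduces compression.
5. Pool reporters from all scans matching in deconvolved mass within 10 ppm and 30 seconds, which steadies ratios slightly.
6. Require a cysteine and six reporters, since signal on untagged proteoforms suggests co-isolation.
7. Verify completeness on a trial injection, because these defaults come mainly from bacterial material on one instrument.
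8. Fractionate the pool only if necessary, as instrument time grows much faster than yield.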